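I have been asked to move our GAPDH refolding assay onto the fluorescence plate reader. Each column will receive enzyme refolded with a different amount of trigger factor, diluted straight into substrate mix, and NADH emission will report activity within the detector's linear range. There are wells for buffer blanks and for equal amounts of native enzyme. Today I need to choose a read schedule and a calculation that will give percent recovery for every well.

Most people would fit the first minute of every well. That would shortchange my high-chaperone columns, because bound subunits can be almost folded while rebinding postpones their assembly into active tetramers. More trigger factor means a longer wait, sometimes beyond ten minutes.

I'll try 45 minutes of readings with ample substrate, extending the run if any slope is still rising. Then I'll find each well's own steepest sustained straight stretch, subtract the blank slope, and divide by the native wells' steepest slope, also blank-corrected. Multiplying by 100 gives me recovery.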